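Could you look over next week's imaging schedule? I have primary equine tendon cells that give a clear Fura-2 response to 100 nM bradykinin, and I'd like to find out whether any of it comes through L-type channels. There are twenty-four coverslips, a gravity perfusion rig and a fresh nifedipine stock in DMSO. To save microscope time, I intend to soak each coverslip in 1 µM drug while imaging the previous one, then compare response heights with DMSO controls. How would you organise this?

Above all, have the camera running before nifedipine reaches the cells, and keep it running until the bradykinin response is over. The drug can itself elevate Ca²⁺ in certain non-excitable cells. Your soak would conceal that, leaving a higher baseline or emptier stores to pass for channel block. A continuing rise could also hide real block. The supporting evidence is limited and may not extend to tendon cells, so build in a pilot.

1. Spend the first few coverslips on depolarisation. Perfuse about 50 mM KCl, lowering NaCl by the amount of KCl added, and follow with bradykinin. If only bradykinin produces a signal, an L-type role is improbable and you can go straight to the alternatives in step 6.

2. Give fresh coverslips two minutes of plain buffer and then five to ten minutes of 1 µM nifedipine, all recorded. Repeat with matched DMSO. Wrap the reservoir in foil and take short exposure pairs 5–10 seconds apart, since UV breaks the drug down.

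3. Work out each cell's ΔR = R − R₀, taking R as the background-corrected 340/380 ratio and R₀ as its average in plain buffer. Look for a change beyond noise and DMSO, with 340 nm brightening and 380 nm dimming.

4. If you find one, drop nifedipine as your test. Subtracting a drug-only trace cannot reverse altered signalling. Use depolarisation together with an unrelated blocker such as diltiazem, after giving it the same pilot. Nickel is too unselective to settle the matter.

5. If nothing moves, apply bradykinin in the continued presence of nifedipine. Compare peaks and plateaus with that day's DMSO runs, treating each coverslip as one replicate.

6. Claim an L-type component only if potassium evokes entry and a blocker with no signal of its own reduces both that entry and the bradykinin response. Otherwise, use the remaining coverslips for Ca²⁺ removal and add-back to examine store-operated and TRP pathways.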